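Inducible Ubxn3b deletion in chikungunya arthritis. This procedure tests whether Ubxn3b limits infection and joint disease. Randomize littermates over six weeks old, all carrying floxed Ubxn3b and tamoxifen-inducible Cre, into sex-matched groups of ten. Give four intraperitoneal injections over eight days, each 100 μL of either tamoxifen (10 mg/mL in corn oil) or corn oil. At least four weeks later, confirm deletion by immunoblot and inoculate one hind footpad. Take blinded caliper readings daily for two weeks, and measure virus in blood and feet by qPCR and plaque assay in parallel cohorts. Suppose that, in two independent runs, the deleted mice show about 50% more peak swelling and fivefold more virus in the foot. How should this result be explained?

The comparison begins with tamoxifen, which only the deleted mice receive, so a lingering drug effect on inflammation or viral replication deserves consideration. Each mouse gets 4 mg in total. This leaves the oil depot, is converted to active metabolites, triggers recombination and is excreted, with half-lives of roughly hours to a few days. Four weeks should leave very little, whereas the deletion persists and the immunoblot confirms that existing protein has gone. Residual drug or a lasting immune change would have to raise viral load fivefold, which is unlikely after this washout. Tamoxifen-treated, Cre-negative littermates would test that directly.

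The inoculated virus then replicates in the foot, enters the blood or is cleared. Leftover RNA could inflate qPCR values, but plaque assays count only infectious virus, and losses during homogenisation should be similar between groups. Calipers independently register the oedema and cellular infiltrate.

The best explanation is therefore that Ubxn3b normally limits chikungunya infection in the foot and the accompanying swelling. The extra swelling plausibly follows from the greater viral burden, although the experiment does not separate this from a direct effect on inflammation, or identify the responsible cell type or pathway.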